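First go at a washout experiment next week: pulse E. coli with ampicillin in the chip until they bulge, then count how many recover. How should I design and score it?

I'd vary the pulse length at one ampicillin concentration and follow every cell from before treatment. Fixed times are easier to reproduce than waiting until cells look bulged.

1. Grow cells to an OD600 of 0.2 to 0.3, load sparsely and record 30 minutes of growth at 37 °C. Keep medium and flow constant, since osmotic shifts and shear can burst bulged cells.
2. Run a pilot with fresh ampicillin at 5 to 10 times your MIC, often 25 to 50 μg/mL. Check that the strain carries no ampicillin resistance marker, and note when bulging and lysis begin.
3. Choose three pulses spanning that window, perhaps 15, 30 and 45 minutes. Include no-drug and continuous-drug lanes.
4. Time the medium exchange with a dye beforehand, because tubing dead volume can add many minutes to a pulse.
5. Image in phase every 30 to 60 seconds through the pulse and first hour of washout, then every 3 to 5 minutes for at least three more hours.
6. Aim for 100 cells per condition on each of three days, rotating lanes.

Fix the scoring rules in advance. Record each cell as bulged, unbulged or already lysed when the drug clears, then give it a final fate of recovered, lysed, intact but arrested, or lost. I'd define recovery as producing rod-shaped progeny that divide again, since one division can precede death. Count each original cell once. Even gentle flow can pull off a bulge, which then lingers without growing and can pass for a surviving cell. Record detachment separately and score the fate of the cell body.

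Your main result is recovered cells divided by those bulged and intact at washout. Also report overall survival, time to first division and losses, showing each day separately. Bulged cells may wash away more readily, so calculate recovery with lost cells counted both ways.

A mother machine is better for long follow-up, though narrow channels constrain bulges. Shallow chambers show shape better, but survivors can overgrow their neighbours. If nearly everything bursts, shorten the pulse first, then try about 0.3 M sucrose with 10 mM magnesium sulfate throughout.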